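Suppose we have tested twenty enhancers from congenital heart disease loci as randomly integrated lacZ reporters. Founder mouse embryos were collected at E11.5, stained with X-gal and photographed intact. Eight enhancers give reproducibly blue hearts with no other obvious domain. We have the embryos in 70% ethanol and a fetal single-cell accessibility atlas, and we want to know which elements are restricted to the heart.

Calling all eight heart-only would misclassify any that also act in liver. A positive score requires stain to be both present and recognised, so, ignoring false positives:

P(liver scored positive) = P(stained) × P(recognised | stained).

The last factor can fall below one, probably because the blood-coloured liver adjoins the underside of a blue heart. Its value is unknown, so we cannot correct the counts and must look inside.

A miss need not look doubtful. We therefore section all eight, then any others whose accessibility peaks in liver populations, treating the atlas only as a guide.

Processing introduces another factor, the chance that stain survives. Xylene can dissolve it, so we substitute 20-minute baths: ethanol at 80%, 95% and three times 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0.

Cutting 5 µm sections through both organs makes the heart our survival control. We find blue without counterstain and identify cells, including erythroblasts, with haematoxylin and eosin.

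Finally, debris, background and insertion site can each mimic activity. Hence we require intracellular stain on two sections, a clean nontransgenic control and three concordant founders.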